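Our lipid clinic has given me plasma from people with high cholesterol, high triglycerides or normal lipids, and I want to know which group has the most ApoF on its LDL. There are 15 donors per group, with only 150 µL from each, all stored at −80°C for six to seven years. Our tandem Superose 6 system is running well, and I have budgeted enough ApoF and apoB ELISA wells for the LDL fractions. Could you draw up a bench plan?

Order more ApoF plates first, because most of the protein you want will now elute well after LDL. During long frozen storage, ApoF dissociates from LDL and appears at about 96 kDa. The 470 kDa HDL-associated complex seems to keep its ApoF. Your present budget would therefore measure only a residue and could make all three groups look alike.

1. **Pool the donors.** Combine sets of three with similar lipids, balancing storage time across groups. Each pool is one replicate, giving five per group.
2. **Prepare the plasma.** Measure lipids and total ApoF before passing each pool through a 0.45 µm filter, which may remove as much as half its triglyceride.
3. **Run the columns.** Inject a recorded volume between 250 and 500 µL and collect 1 mL fractions. Locate LDL with a cholesterol assay and 96 kDa with size standards.
4. **Measure the full profile.** Assay ApoF in every tube, starting ahead of LDL and finishing beyond albumin. Place peak boundaries at the valleys, then total concentration times volume for each peak.
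5. **Add the LDL and 96 kDa amounts.** This sum estimates the original LDL-bound ApoF. Keep the 470 kDa amount out of it.
6. **Normalize the sum.** Divide by the injected plasma volume for concentration. For a per-particle value, divide moles of summed ApoF by moles of apoB in the entire LDL peak.
7. **Check the runs.** All three peaks should account for the loaded ApoF, with losses below about 10%. A fresh control should lack the 96 kDa peak.

Expect roughly 1 µg/mL with normal lipids. The high-triglyceride pools may have none detectable even after summing. This approach has had little validation, so present the results as reconstructed group estimates.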